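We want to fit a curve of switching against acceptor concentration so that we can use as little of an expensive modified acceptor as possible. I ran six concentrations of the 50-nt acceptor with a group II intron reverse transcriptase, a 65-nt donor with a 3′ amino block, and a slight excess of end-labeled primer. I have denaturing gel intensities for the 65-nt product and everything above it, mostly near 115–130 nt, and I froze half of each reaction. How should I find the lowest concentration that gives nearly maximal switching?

Find out how much of the long material contains acceptor before fitting anything. These enzymes can enter a second donor at its end or internally, even with the block, and spare primer appears able to initiate at template ends. Some of those products can run at 115 nt. Their share may be greatest when acceptor is scarce, making a low dose look adequate. Subtracting one blank will not reliably fix this, because donor and acceptor compete for enzyme.

1. Run the series beside no-acceptor and primer-plus-acceptor controls, and check annealing on a native gel. Examine the no-acceptor lane at both 115 and 130 nt.
2. Measure U, the completed 65-nt product plus the slightly longer band from non-templated additions. Omit primer and partial copies.
3. Divide everything longer into size regions and record each intensity I, without correcting for length.
4. Excise and sequence those regions at each concentration. Amplify through an adapter ligated to the cDNA, so that molecules lacking acceptor are recovered too. About 100 independent reads per region give fractions within roughly ten percentage points.
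5. Score c, the fraction of reads that begin with a properly primed, finished donor copy, and a, the fraction of all reads where such a copy proceeds into acceptor. Tolerate a few extra junction bases, usually A. Count molecules once, and say whether acceptor following a second donor copy qualifies.
6. At each concentration, calculate 100 × Σ(I × a) / [U + Σ(I × c)].

Fit those values and choose the lowest concentration near the plateau, extending the series if there is none.

The evidence for mixed bands comes from one enzyme, the weighting has not been validated, and amplification can bias the fractions. Check that the inferred donor-derived signal roughly agrees with your no-acceptor lane, especially at low doses. If both show negligible side products, you can fit the intensity ratios directly.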